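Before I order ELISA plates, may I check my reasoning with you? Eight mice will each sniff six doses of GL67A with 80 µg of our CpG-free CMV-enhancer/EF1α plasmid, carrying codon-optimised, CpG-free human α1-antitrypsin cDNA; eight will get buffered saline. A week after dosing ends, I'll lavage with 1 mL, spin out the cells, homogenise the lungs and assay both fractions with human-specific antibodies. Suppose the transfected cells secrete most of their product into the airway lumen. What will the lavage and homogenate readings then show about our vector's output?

It helps to compare how long the protein spends in each compartment. Antitrypsin passes through the secretory pathway in roughly an hour or two, whereas clearance from the lumen probably takes many hours to a day. With mostly luminal secretion, the extracellular pool should therefore exceed the intracellular one several fold. A week after dosing, you will mainly be measuring recent production balanced against clearance, since protein from the early doses will have gone.

Dilution and incomplete recovery could distort that picture. Roughly 10–20 µL of lining fluid enters your 1 mL wash, a 50- to 100-fold dilution, so an illustrative 0.1 µg/mL in the lung becomes 1–2 ng/mL in the tube. A sensitive ELISA can read that, and nothing will saturate the wash. One lavage might recover roughly half to three quarters of the accessible protein, leaving the rest in the homogenate. This blurs the split, but adding the two amounts recovers most of the total.

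Removing every CpG could conceivably reduce expression through altered codon use or RNA structure. However, the protein sequence is unchanged, every amino acid has well-used CpG-free codons, and CpG removal generally reduces inflammation and helps expression persist. A large penalty is unlikely, and any modest one would be part of this vector's true output.

Your design should work. Expect a low human-specific signal above the saline controls, with the lavage containing much, probably most, of the recovered protein. The homogenate will represent protein inside cells, in the interstitium and left in the airways, so a positive reading does not imply failed secretion. Together they show the amount present at day seven, rather than cumulative output or a secretion rate. Order plates sensitive to below 1 ng/mL, check spike recovery in both matrices, report total nanograms per fraction, and use paired plasma and lavage urea to estimate the lining fluid concentration.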